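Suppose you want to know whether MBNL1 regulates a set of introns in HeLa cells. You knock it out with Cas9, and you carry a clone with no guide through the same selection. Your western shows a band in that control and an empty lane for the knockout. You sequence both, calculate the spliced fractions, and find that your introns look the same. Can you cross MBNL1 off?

These numbers come from the descendants of two single cells that survived selection. Your control's founder may have passed on unusually low MBNL1 expression, enough for a band but too little for most targets. You would then be comparing little with none. We don't know how common that is, so check. Blot your controls beside serial dilutions of parental lysate, choose clones near the parental level, and measure splicing in the parent too. Until then, you can say only that two clones splice alike. Normal amounts of MBNL1 might still regulate those introns.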